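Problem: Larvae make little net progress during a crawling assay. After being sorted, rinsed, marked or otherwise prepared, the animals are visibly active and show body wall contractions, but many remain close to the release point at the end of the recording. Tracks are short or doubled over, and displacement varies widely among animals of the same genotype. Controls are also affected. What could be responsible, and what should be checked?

The most likely cause is that preparation has left the larvae backing up and turning. Touch or irritation near the head, from forceps, brushing, ink or glue, triggers retreat, so an active animal can go nowhere. Affected controls point to the procedure or arena. Watch a few videos and score wave direction, since forward waves run from tail to head and backward waves from head to tail.

If backward waves are common, lift larvae under the middle with a damp brush, rinse briefly in room temperature water and allow two to five minutes on plain agar before recording. Keep marks small and on the rear abdomen, clear of the spiracles. Reversals that fade suggest handling, whereas persistent ones suggest injury or something still stuck to the animal.

If waves run forward but the body barely advances, check the surface. Larvae slip in a water film, stick on dry gel and dig into soft or cracked gel. Use level, fresh plates of about 1.5 to 2% agar, and blot away the transfer droplet.

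If strides are effective but interrupted by frequent head sweeps and turns, look for food carried to the release point, bright light or a temperature mismatch. Rinse off all food, bring plates to 23 to 25 °C and film under dim, even light or infrared. Match ages too, because feeding and wandering larvae behave differently.

The quickest way to find the responsible step is to run about ten minimally handled controls alongside ten fully prepared ones on the same batch of plates. If only the prepared group fails, add the steps back one at a time. If both fail, work on the arena.

For the next run, fix the settling time and report path length, forward run speed and time spent reversing alongside displacement, which underestimates movement whenever a track doubles back. Those measures may also salvage your existing recordings.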